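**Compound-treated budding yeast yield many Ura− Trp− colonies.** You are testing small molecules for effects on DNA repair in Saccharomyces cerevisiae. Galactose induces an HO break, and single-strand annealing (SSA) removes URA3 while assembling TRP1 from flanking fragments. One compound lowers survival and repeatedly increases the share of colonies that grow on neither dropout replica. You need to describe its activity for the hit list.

These colonies are usually scored as end joining, but that assumes every rebuilt TRP1 supports timely growth. A colony can complete SSA and still fail on the replica, so the entire class could be misassigned.

**Check the DNA first.** Pick at least 10–20 double negatives per treatment from the nonselective master. Sequence their reporter junctions with parental and Trp+ controls. Complete TRP1 without the intervening segment means SSA. Call end joining only from its own junction, and leave failed PCRs unresolved.

**Recalculate.** With f as the SSA fraction of those tested, SSA among survivors is (Ura− Trp+ + f × Ura− Trp−)/all colonies. Correct for uninduced background and give a binomial interval for f.

**Look for delay.** Follow the rebuilt junction by qPCR, scaled to each culture's late value. Measure cutting against an uncut locus too, since the compound might slow break formation.

Support for this problem is thin and comes from another yeast. If your sequences match the phenotypes, keep the original scores.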